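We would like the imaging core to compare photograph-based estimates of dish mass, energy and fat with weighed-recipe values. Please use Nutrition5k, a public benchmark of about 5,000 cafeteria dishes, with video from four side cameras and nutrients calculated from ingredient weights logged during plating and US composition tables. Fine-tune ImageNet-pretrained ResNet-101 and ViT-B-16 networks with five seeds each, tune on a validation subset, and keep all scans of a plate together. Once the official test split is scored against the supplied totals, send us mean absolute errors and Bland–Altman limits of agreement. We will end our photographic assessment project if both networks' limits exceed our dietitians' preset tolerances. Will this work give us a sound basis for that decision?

Ending the project would assume that wide limits reflect a failure of photographic estimation, so what else could widen them? Unlucky training seems unlikely with two architectures, five seeds each and separate tuning. Leakage between scans would flatter the results, and keeping each plate together deals with it anyway.

Do composition tables make an unfair reference? They only approximate true energy and fat, but the intended comparison is with weighed recipes, which rely on such tables too. Hidden oil is likewise a real limitation of photographs and should count against them.

Can I trust the supplied totals to represent what was plated, though? They come from weights logged during service, and Nutrition5k contains some implausible ingredient weights. A wrong weight passes straight into mass, energy and fat, so the totals can add up perfectly while describing food that was never there. Nothing in the plan checks for this.

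Would a few bad records matter? Bland–Altman limits are the mean difference plus or minus 1.96 standard deviations, and variance depends on squared errors. Suppose there are 700 test dishes with an error standard deviation of 60 g, giving limits near 120 g either side. One label wrong by 3,000 g adds nine million divided by 700, about 12,900, to a variance of 3,600. The limits widen to roughly 250 g, while mean absolute error rises by only about 4 g. Both networks face the same labels, so both could fail together, whatever the seed.

As written, the work risks ending a viable project because of reference errors. I am sure of that sensitivity, though less sure it would cross your tolerances. Proceed, but first audit ingredient weights against the images using preset plausibility rules, blind to predictions, correcting or excluding only demonstrable errors. Then report scores against both supplied and audited totals, and let the audited limits decide the project's future.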